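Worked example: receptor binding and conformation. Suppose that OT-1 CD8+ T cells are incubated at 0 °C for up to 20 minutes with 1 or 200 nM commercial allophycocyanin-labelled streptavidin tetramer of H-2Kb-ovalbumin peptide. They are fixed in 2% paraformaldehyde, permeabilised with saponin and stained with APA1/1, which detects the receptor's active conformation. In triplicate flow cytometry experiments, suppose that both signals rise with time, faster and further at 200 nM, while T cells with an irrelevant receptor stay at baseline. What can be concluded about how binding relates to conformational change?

I start with what each signal reports. Allophycocyanin measures bound tetramer, while APA1/1 measures accessibility of the proline-rich region of the CD3ε tail. Without a conformational change, I would expect tetramer fluorescence to rise while APA1/1 stayed flat. At 0 °C, new synthesis and trafficking should barely alter the amount of CD3, and fixation and saponin treatment are common to all samples.

Could bound tetramer itself supply the second signal? The irrelevant cells cannot exclude spillover because they bind none, but with a well-separated fluorophore and ordinary compensation, it should be negligible.

I also wonder about aggregates, which would bind more avidly and crosslink more receptors. They would need to supply much of the bound material to dominate. Nothing here suggests that, and ordinary tetramers already crosslink receptors. Some aggregation could shift the rates without undoing the link between specific engagement and epitope exposure.

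I conclude that cognate tetramer binding induces or stabilises the APA1/1-reactive conformation in a time- and dose-dependent way, even in the cold, where downstream signalling is largely suppressed. These data do not establish how many receptors change per tetramer, or whether monovalent binding would suffice.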